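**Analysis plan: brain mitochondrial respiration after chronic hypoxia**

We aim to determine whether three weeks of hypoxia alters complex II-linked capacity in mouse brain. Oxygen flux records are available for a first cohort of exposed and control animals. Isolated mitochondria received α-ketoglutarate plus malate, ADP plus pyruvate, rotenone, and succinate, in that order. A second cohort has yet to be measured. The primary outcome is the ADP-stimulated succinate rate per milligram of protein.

The first cohort's chambers contained α-ketoglutarate and no added glutamate when succinate was given. Rotenone does not make this harmless. Rates may be depressed by roughly 40% or more, obscuring a moderate hypoxia effect. The likely, though unverified, explanation is inhibition of complex II by oxaloacetate, which glutamate would remove by transamination.

**Primary analysis.** Capacity will be compared only in second-cohort runs started with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. These will receive 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone, 10 mM succinate and atractyloside, with doses verified by titration. We will report absolute rates and respiratory control ratios.

**Background dependence.** Because the expected suppression is uncertain, every new preparation will also be run with α-ketoglutarate replacing glutamate. We will calculate 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate) and test the interaction between exposure and background.

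**Confirmation.** Further glutamate runs will receive succinate before rotenone.

**Existing records.** These will be reported unscaled, with their substrates stated and possible masking acknowledged. They will not support a claim of unchanged capacity.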